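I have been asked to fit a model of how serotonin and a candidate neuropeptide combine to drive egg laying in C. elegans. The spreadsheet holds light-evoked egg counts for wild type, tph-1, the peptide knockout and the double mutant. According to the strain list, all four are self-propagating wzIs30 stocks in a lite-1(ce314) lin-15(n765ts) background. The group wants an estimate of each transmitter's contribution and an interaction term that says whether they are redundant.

Two copies of wzIs30 make the HSNs develop abnormally in some animals, while one copy leaves them looking normal and still responsive. These stocks have two. My interaction term would be double mutant minus each single mutant plus wild type, using mean counts. An equal subtraction from all four would cancel, but I have no reason to believe the damage is equal. If the peptide knockout is more vulnerable, I will book damaged neurons as peptide signaling.

Could I correct the spreadsheet? I have no measured damage rate or cost in eggs to use, as the evidence is only qualitative. Dropping bloated worms could add bias, since these mutations may cause retention themselves. I need counts from heterozygotes.

Here is what I will request.

First, we need each of the four genotypes both homozygous for wzIs30 and free of it. That makes eight genotyped parental strains, all retaining the lite-1 and lin-15 alleles.

Next, within each genotype, we mate transgenic males to nontransgenic hermaphrodites and pick fluorescent late L4 daughters. YFP can only have come from the father, so these carry exactly one copy. We must redo the matings for every experiment, or selfing will regenerate homozygotes.

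Then the animals get 24 hours on all-trans retinal, with no-retinal groups alongside. We count eggs in 60 seconds of blue light for about 20 per group, and log latency and nonresponders.

I also want HSN cell bodies, processes and vulval synapses examined by YFP in all four genotypes. If any remains abnormal, I cannot label its coefficient as purely signaling.

Only then will I fit the model. I should expect tph-1 alone to look nearly normal, because the peptide NLP-3 can sustain evoked laying without serotonin. The double mutant is therefore essential for revealing whether our candidate has a hidden contribution.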